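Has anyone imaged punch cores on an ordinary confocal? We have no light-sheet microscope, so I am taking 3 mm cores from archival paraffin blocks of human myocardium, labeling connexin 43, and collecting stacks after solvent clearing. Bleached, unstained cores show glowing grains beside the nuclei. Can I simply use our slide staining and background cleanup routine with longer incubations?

If that routine ends with copper sulfate, move the copper to before immunolabeling. Your cores are thick, solvent-cleared tissue whichever microscope you use, and copper applied to them after staining suppresses the real signal along with lipofuscin. Raising the gain amplifies both, and the pinhole cannot reject pigment lying in the focal plane.

After peroxide, rinse the cores in PBS for two periods of one hour. Put them on a gentle room-temperature shaker, wrapped in foil, for three hours in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5. Do the same two rinses again and add an overnight one. Then permeabilize, block, stain, and clear. The grains should still be dim weeks later.

Success has varied among labs, and the penalty for late copper hasn't been well quantified. Punch some extra cores from one block, pretreat half, and omit the primary from some in each group. Hold laser power, gain, and pinhole constant. At matching shallow and central depths, look for fainter grains and undiminished background-subtracted connexin signal.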